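Turning human glial progenitors into dopamine neurons takes transcription factors and a suitable medium. Use the standard recipe that also serves for fibroblasts, and you get few dopamine cells. A different, simpler medium does much better, possibly because glia need less chemical persuasion.

Now consider fuelling protein synthesis in yeast extract. In desalted extract, creatine phosphate beats fructose bisphosphate, yet in crude extract the order can flip, probably because desalting strips out molecules needed to use the sugar. Both times, standard conditions make a capable candidate look feeble.

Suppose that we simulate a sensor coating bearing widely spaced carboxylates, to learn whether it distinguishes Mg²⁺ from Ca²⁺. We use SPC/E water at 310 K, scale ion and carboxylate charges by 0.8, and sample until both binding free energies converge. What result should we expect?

The ions are our candidates, and 0.8 is the medium they must share. Analogy can't tell you who suffers. For that you need to know that 0.8 underbinds calcium to acetate while treating magnesium acceptably, probably because calcium holds on to more charge. That creates a false magnesium advantage of around 3 kJ/mol, and I'd suspect one on our coating too.

Unlike the cell biologist, we tune for accuracy rather than yield. Fit each ion to measured acetate binding, beginning at 0.80 for magnesium and 0.85 for calcium. Scale the carboxylates correspondingly, keep the box neutral, and then see whether the coating's preference clearly exceeds acetate's.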